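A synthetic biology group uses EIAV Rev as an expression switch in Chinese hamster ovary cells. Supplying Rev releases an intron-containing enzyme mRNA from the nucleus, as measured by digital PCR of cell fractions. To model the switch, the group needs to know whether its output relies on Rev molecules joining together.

The usual first move is to substitute L95D. Yet output requires both Rev reaching the nucleus and Rev working once there. L95D damages localization as well as assembly, so output vanishes even where assembly matters little.

To isolate assembly, therefore, append a C-terminal SV40 nuclear localization signal to L95D, which partly restores localization, or use the milder, normally localized E109K. Verify localization by staining your hamster cells. Relative to wild type, a loss clearly exceeding that on a short Rev-dependent control supports dependence. Longer messages tend to depend more, so retest each new cargo.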